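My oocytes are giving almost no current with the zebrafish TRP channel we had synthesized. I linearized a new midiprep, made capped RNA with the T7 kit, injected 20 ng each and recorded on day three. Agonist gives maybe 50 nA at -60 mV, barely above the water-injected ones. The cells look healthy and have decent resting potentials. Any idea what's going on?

I'd suspect the new midiprep or the RNA made from it first. Channel cDNAs can pick up deletions or insertions in bacteria, and a damaged template still gives a good RNA yield.

1. Send that midiprep for whole-plasmid sequencing. If it is altered or mixed, retransform the vendor's DNA into NEB Stable at 30 °C and pick small colonies. Also confirm that T7 reads the sense strand and that your enzyme cuts only downstream of the gene and any poly(A) tract.
2. Run the RNA on a denaturing gel. If it is short or smeared, remake it from proteinase K treated, repurified template, since midipreps can carry RNase.
3. The construct may translate poorly. If it lacks globin UTRs and poly(A), add a tail enzymatically or move it into pGEMHE, then inject 40 to 50 ng and record on days four to six.
4. The channel may be present but barely activated, since fish orthologs can differ in pharmacology and many TRPs rectify outwardly. Try ramps from -100 to +100 mV with fresh agonist and a second stimulus.

Do the ramps and gel today, and include a proven cRNA in your next injection to check the oocytes. If everything passes, try a GFP-tagged version in HEK cells to see whether it reaches the surface.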